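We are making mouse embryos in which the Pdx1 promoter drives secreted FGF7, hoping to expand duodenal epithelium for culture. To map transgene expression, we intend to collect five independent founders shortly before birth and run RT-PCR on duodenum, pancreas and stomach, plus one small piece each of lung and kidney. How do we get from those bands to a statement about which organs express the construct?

A hasty map could call lung negative because the wrong piece was tested.

Late expression depends on which cells once activated the promoter and what became of them. Lung buds briefly express weak Pdx1. FGF10 cargo apparently preserves those cells, malforming lungs in about half of founders, sometimes in a single lobe. FGF7 shares its receptor, so it might act similarly, although that needs testing.

Let p be the fraction of founders affected and s the chance that sampling catches an affected region. Detection among n founders then has probability 1 − (1 − ps)^n. Suppose p is one half and one of five lobes is involved. Testing one random lobe from each of five founders gives about 41%, whereas thoroughly testing all lobes gives about 97%.

It follows that you should assay every lobe separately, against nontransgenic littermates. Locate sources by transgene-specific in situ hybridization at several levels. Stain for PDX1 in normal buds and late transgenic lobes to test persistence. Recurrence across founders implicates the construct.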